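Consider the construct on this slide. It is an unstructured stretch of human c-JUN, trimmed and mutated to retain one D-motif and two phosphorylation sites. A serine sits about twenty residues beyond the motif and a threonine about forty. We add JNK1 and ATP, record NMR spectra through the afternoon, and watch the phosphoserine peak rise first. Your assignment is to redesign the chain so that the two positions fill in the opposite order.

Many of you will want to rearrange the spacing, because a tether raises local concentration. But notice that these sites differ in chemistry as well as distance. Between about 13 and 43 residues downstream, distance makes little difference to JNK1. Serine generally reacts faster than threonine, and the flanking residues can strengthen or overturn that preference.

So first give both sites the same flanks, with proline after each acceptor. Then build two versions, one with serine near and threonine far, and one with only those acceptors exchanged. Keep both sites downstream. Upstream sites are very slow, probably because the chain has to double back into the active site.

Assign the peaks using alanine mutants, fit p(t) = 1 − exp(−kt), and take r = k_fast/k_slow in each version. For independent sites, a fraction r/(1 + r) of molecules reacts at the fast site first, so the order is statistical.

Clean reversal remains a prediction, drawn chiefly from this one scaffold, and laboratories do not all agree. You must test it by measuring both versions.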